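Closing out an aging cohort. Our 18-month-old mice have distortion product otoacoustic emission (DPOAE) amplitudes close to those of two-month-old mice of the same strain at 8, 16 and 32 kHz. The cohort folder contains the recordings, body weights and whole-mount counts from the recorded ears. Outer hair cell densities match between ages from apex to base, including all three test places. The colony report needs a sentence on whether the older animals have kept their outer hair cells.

A hasty report would go wrong by citing emissions alone as proof of survival. Old mice that hear well can keep nearly youthful DPOAEs with half or more of the outer hair cells gone at the matching place, especially toward the apex. That danger arises when survival is inferred for places nobody has counted. Here the recorded ears were counted along their length and match young ears, so the ordinary conclusion stands.

1. Tabulate amplitudes by age and frequency, and give the stimulus levels, because the functional result applies to the levels tested.
2. Express the existing counts as 100 × old density / mean young density at each place, because starting density depends on position and strain.
3. Show the variation among animals for both measures, so readers can judge how closely the ages agree.
4. Write, "DPOAE amplitudes and outer hair cell densities were maintained at 18 months at the frequencies and places examined." Each claim has its own measurement behind it, so the report can be filed without further experiments.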